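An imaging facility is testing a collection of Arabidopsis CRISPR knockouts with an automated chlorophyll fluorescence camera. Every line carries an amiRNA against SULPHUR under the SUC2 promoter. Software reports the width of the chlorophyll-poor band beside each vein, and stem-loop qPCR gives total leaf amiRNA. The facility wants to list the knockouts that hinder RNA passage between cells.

**1. Can this camera rule out a movement defect when the bands persist?**

No. Better optics cannot change the route being measured. Companion-cell RNA reaches the phloem mostly through primary plasmodesmata and unloads in young leaves, so bands can survive defects in secondary plasmodesmata.

**2. What should the facility image instead?**

It should introduce the knockouts into a fertile, single-locus line expressing the amiRNA from ATML1. RNA from the chlorophyll-poor epidermis must then cross secondary plasmodesmata to bleach mesophyll. The software should divide chlorotic area by rosette area and flag partial recovery across the blade relative to the parent. Good candidates have normal AGO1 loading and, ideally, intact epidermal silencing. The gain in sensitivity rests on limited evidence, so imaging some knockouts with both reporters is sensible.

**3. Should a greener line with a low qPCR value be filed as a biogenesis mutant?**

Not yet, because movement mutants can also contain less amiRNA. Measure the two tissues separately and divide mesophyll abundance by epidermal abundance. A quotient below the parent's suggests poor movement, whereas reduced production alone should leave it roughly unchanged.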